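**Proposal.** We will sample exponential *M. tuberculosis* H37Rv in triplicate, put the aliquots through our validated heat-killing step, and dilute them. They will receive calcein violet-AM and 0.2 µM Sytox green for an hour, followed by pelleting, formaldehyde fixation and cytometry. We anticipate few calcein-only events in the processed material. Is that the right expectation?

**Review.** I paused at the prediction that a healthy culture will look dead after processing. People often underrate how well an enclosed signal persists through lethal treatment. Indeed, when these bacteria are stained alive and then fixed, about 90–95% remain calcein-only and just 0–5% are Sytox-only, provided that the gate follows the stained live cluster.

But a signal has to exist before it can persist, and your cells are heat-killed before they meet either dye. Calcein accumulates only where esterases work and membranes hold it in. Heating disables those enzymes and opens the membranes to Sytox, so there will be no record of the living state for fixation to spare.

Your expectation is sound. Proceed as written, and expect a predominantly Sytox-positive population with almost nothing in the live gate.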